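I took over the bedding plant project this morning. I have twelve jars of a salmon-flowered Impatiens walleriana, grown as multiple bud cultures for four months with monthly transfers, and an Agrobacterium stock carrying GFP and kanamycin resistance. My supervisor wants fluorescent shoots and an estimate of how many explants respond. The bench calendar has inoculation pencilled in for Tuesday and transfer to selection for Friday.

Friday is the entry I must change. Three days leaves these clusters with very little expression, whereas six or seven should get roughly a third of them glowing. Nobody has established why they are slow. I will transfer on Monday, day six.

That long a wait invites overgrowth, so I need nearly dry plates. Each 100 mm dish gets filter paper, about 40 µL of inoculation medium and no agar, which can hold the bacteria back for up to ten days.

I will soak 5 mm clusters for 30 minutes in bacteria at OD600 0.5, in half-strength MS with 30 g/L sucrose and 200 µM acetosyringone, pH 5.4. After pipetting off the liquid, I will put ten in each dish at 24°C in darkness and watch for drying. They then go onto multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin, where shoots should take five to eight weeks.

The evidence for this timing is thin, so I will also check three, five, seven and nine days on our cultivar, scoring everything equally long after inoculation.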